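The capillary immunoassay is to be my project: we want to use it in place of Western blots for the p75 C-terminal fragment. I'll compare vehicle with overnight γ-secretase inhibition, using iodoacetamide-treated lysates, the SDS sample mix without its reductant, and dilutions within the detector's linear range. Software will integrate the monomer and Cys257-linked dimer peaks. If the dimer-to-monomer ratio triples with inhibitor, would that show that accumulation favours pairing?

Saturation would be the standard concern, but we'll be working in the linear range. I'm less comfortable about reading two narrow windows from a sample prepared to keep things joined. Such preparation may preserve bigger clusters as well, and their contents will be left out of both windows. Unless the losses are proportional, the ratio moves without any change in pairing.

On gels, this fragment can smear and lose monomer when reductant is omitted, probably because it aggregates. In a capillary, similar material might be subtracted as baseline or never enter the separation. If the fragment-rich inhibitor samples lost more monomer, some of my threefold rise would come from preparation. I can't yet say that this happens on our instrument, so I need to check before interpreting it.

For Western blots, 1% β-mercaptoethanol, rather than none or the conventional 5%, clears the smear and keeps the transmembrane dimer. That is one laboratory's working figure, and I mustn't swap in equimolar DTT, since even 20 mM can reduce purified dimers. I'll examine the raw traces and blot the same lysates. If either shows smearing, I'll compare 0%, 1% and 5% on both platforms. At 1%, the broad signal should shrink and monomer should grow while dimer remains. If so, I'll repeat vehicle against inhibitor at 1%, with identical heating and time in buffer.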